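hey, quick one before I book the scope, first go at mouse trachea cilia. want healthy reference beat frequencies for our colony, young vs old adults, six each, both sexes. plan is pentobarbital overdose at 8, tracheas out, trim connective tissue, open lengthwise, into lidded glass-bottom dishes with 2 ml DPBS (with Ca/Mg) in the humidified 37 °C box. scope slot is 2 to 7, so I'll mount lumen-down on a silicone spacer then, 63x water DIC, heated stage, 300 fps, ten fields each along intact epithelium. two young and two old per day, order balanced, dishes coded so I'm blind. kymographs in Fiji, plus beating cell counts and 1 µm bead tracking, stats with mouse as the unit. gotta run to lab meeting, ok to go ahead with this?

Mouse tracheal cilia beat at roughly 10 to 25 Hz when warm, so 300 fps gives at least twelve frames per cycle, which is ample. The spacer protects the cilia from compression, and lidded dishes in a humidified box should lose little water. DPBS holds its pH in air and supplies calcium and magnesium. Pentobarbital can depress beating, but a few milligrams of tissue in 2 ml gives a dilution of a hundredfold or more.

The timetable is harder to dismiss. Tissue collected at 8 and imaged between 2 and 7 spends about six to eleven hours at 37 °C in a salt solution that, as described, contains no fuel. Cilia consume ATP continuously. As a rough estimate, warm tissue uses the equivalent of 5 to 10 micromoles of glucose per gram each hour, against carbohydrate stores of perhaps 5 to 20 micromoles per gram. Those stores would cover a few hours at most, and free glucose will also leak into the bath. Internal lipid may extend survival, but cannot be assumed to sustain normal beating. Oxygen delivery through about 2 mm of still liquid may be marginal too, which would drain glycogen faster.

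The likely consequences are slower beating, fewer active cells and weaker bead transport, even in epithelium that looks intact. Balancing the order spreads the deterioration across groups, but every sample has already waited about six hours, so the whole reference range could be low. If old tissue tolerates starvation less well, the delay could also create an apparent age effect. Choosing fields that still beat would hide some of the damage.

Book the scope, but make two changes. Stagger the dissections so that each trachea is imaged within about an hour of removal, and hold and image it in a glucose-containing, HEPES-buffered medium at 37 °C. The size of the bias is uncertain, but the original wait is very likely to put a healthy reference measurement at risk.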